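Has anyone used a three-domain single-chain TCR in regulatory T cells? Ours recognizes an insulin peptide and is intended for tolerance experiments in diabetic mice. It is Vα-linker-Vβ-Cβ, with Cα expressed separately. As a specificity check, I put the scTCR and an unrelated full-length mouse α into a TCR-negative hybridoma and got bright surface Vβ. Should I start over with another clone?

Not yet. Nearly any α rescues these constructs when it has nothing else to bind, and mouse α pairs especially well with mouse Cβ. Your Tregs will contain competing β chains and your Cα, so reject only on mispairing that withstands them.

Add a nonparental, full-length β from another Vβ family. Using Vβ fluorescence, calculate (scTCR with α and β − scTCR alone)/(scTCR with Cα − scTCR alone). Lower is better. Try parental α and several others, keeping mouse chains because your host makes them. Also check that multimer binding stays strong with α and Cα together, with and without β.

Then repeat everything with a CDR3α point mutant that, given Cα, expresses but doesn't bind. If parental α restores multimer binding, it has actually replaced your Vα, beyond just lending a constant domain.

There is little evidence behind this and no cutoff, so run replicates and confirm in primary Tregs, comparing mutant plus parental α with mutant plus Cα. For persistent replacement, try a disulfide between Vα and the linker's C-terminal end before changing clones.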